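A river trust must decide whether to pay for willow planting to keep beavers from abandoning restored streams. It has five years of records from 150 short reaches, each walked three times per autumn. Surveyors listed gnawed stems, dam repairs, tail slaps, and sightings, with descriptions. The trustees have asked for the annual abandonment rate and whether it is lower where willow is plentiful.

**1. Why not count reaches that had any sign one year and none the next?**

Besides missing some beavers, surveyors can mistake old cuts for new or misplace a slap from the next reach. A false presence followed by a blank looks like abandonment. This tends to inflate turnover and can mask willow's benefit.

**2. What should be done before calculating abandonment?**

Classify each observation. Wet mud and leafy branches added to a dam between walks are unambiguous, as is a clear sighting. Undated repairs, cuts, and slaps are ambiguous. Using binary records by sign and class, fit y_s ~ Bernoulli(z·p_s + (1−z)·f_s), with yearly occupancy z and sign-specific true and false detection probabilities p and f. Setting f = 0 for unambiguous records makes the rates distinguishable. Separating signs while trusting them all achieves little.

**3. How does this answer the trustees?**

In each MCMC draw, calculate the fraction of occupied reaches that are empty the next year, separately for high and low willow. Report the difference with its interval. Repeat with stricter classification and other priors, because mistaken or sparse confirmations could change the advice.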